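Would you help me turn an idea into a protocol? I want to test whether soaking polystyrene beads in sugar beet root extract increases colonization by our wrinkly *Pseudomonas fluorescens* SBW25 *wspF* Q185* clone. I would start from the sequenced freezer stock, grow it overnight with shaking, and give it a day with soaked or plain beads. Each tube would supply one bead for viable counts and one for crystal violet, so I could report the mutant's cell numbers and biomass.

A bead count comes from whatever attaches and then grows on agar, and the stain comes from all the cells and matrix present. Neither is specific to your mutant. After a shaken overnight and a 24-hour bead assay, this clone can yield roughly one-third smooth colonies, a figure drawn from bench observation without a baseline for purity. The essential addition is therefore to score colony types going in and coming off the beads.

1. Grow three overnights at 28°C and 150 rpm, each in 2 mL Queen's B with two 7 mm polystyrene beads.
2. Give each 10 seconds of sonication at 30% amplitude, and plate a dilution series.
3. Transfer each at 1:100 into fresh medium with two soaked beads, and separately with two plain beads. Incubate as before for 24 hours.
4. Vortex one bead from each tube for 2 minutes in phosphate-buffered saline, and plate dilutions on half-strength T-soy agar.
5. Record smooth and wrinkly counts for every inoculum and harvest.

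These counts expose a mixture but don't prevent it, and they cannot be used to adjust the second bead's stain reading.

Smooth colonies might be suppressor mutants that spread overnight. They might instead come from cells already in your stock, overrepresented because a whole wrinkly clump makes just one colony. Plating catches either. To locate the source, plate the stock alongside overnights and harvests from three restreaked wrinkly colonies. Smooth colonies from the stock alone call for repurifying it. If they reappear after restreaking, first try a shorter liquid preculture, and sequence a few before naming them suppressors.

Present wrinkly and total colony-forming units side by side, describe crystal violet as biomass of the entire population, and test the extract's effect on the wrinkly count per bead.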